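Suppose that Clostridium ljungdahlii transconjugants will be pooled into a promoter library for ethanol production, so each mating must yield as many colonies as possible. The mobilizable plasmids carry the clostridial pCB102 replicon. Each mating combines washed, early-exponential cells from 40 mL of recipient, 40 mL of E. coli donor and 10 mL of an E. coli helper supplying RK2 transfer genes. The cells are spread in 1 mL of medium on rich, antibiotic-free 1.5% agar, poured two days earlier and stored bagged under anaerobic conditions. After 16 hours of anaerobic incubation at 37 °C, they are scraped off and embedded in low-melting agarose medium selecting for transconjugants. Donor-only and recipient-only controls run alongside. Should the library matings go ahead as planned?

Washing should remove the antibiotics carried over from the E. coli cultures, so the recipient is unlikely to be inhibited when the cells meet. Oxygen carried in the agar is also a small concern after two days of anaerobic storage, and E. coli can remain active by fermenting on rich medium.

The liquid that accompanies the cells is harder to dismiss. If you use a standard 9 cm plate, 1 mL over roughly 60 square centimeters makes a film about 170 µm deep. Your 90 mL of early-exponential culture contains on the order of ten billion cells, occupying only a few tens of microliters. With the water gone, they would form a packed layer a few cells thick. While it remains, they are a suspension, free to drift and swim apart. RK2 has short, rigid pili and transfers far better between cells held on a surface than in liquid.

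That water must either soak in or evaporate. Plates kept bagged since pouring have lost little moisture and absorb slowly, while a lidded plate allows little evaporation. Much of your 16 hours could therefore pass as an inefficient liquid mating. Neither control would reveal this, since both should be blank however well transfer works.

Afterward, scraping will leave some cells behind, but probably only a modest fraction, and low-melting agarose stays fluid at temperatures the recipient tolerates. The pCB102 replicon functions in this species, so plasmids that become established should give colonies under selection. I would not change those steps.

I would hold the library matings for one adjustment, because wet agar risks costing you a large share of your colonies and hence promoter diversity. Dry the plates unbagged, with lids ajar in the anaerobic chamber, until a spare absorbs 1 mL within about half an hour, and let the spread cells lose their wet sheen before closing the lids. I am fairly sure this will improve the yield, though less sure by how much.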